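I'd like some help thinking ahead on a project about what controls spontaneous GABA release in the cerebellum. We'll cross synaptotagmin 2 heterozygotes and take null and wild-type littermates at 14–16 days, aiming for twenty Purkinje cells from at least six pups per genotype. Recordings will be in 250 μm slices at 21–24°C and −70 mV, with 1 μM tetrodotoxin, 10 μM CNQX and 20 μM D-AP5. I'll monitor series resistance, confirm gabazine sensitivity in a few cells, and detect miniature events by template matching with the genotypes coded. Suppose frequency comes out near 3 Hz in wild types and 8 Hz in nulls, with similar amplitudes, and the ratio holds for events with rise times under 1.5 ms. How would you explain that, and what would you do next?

Frequency reflects the number of synapses, the release rate at each and the fraction of events I detect, so I'd ask which differs between genotypes. Nulls may be smaller and less mature, and more compact Purkinje cells could make distant events easier to see. But similar amplitudes and the same ratio among fast-rising events argue against detection explaining a 2.7-fold change.

Could lifelong deletion have added inhibitory synapses? Littermates don't control for that, and similar amplitudes don't exclude it. However, I'd need nearly three times as many functional contacts, including those near the soma, by two weeks of age. Modest compensation is plausible, but that much is unlikely, whereas increased spontaneous fusion is a familiar consequence of losing a fast synaptotagmin.

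I'd therefore read this as synaptotagmin 2 normally restraining spontaneous GABA release, probably including at basket terminals, with postsynaptic responsiveness largely unchanged. Next I'd count VGAT–gephyrin appositions on Purkinje somata and proximal dendrites, expecting similar numbers, and restore synaptotagmin 2 in interneurons, expecting frequency to fall towards 3 Hz. Then I'd use BAPTA-AM and lowered external calcium to ask whether the extra events depend on another calcium sensor or reflect calcium-independent fusion.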